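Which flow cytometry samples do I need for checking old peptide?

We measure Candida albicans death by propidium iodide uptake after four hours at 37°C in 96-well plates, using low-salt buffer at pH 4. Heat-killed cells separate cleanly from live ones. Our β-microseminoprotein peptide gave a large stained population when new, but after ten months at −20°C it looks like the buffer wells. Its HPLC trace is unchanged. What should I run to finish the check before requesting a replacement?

An unchanged HPLC trace with lost activity after freezing suggests that your peptide is intact but inhibited. These peptides bind calcium, and traces of it probably explain such losses. A cytometer will miss the masked activity just as colony counts would, even with no calcium in the buffer.

Add replicate wells of peptide premixed with equimolar EDTA, for example 25 µM each, and wells of EDTA alone. Retain your buffer and peptide-only wells, borrow active peptide of the same sequence to run with EDTA, and keep pH and volume constant.

Count unstained cells per fixed volume, then calculate killing as 100 × (1 − count with premix / count with EDTA alone). That denominator allows for effects of EDTA on survival or staining. Plate a few wells too, since dye uptake is an indirect measure.

If activity returns, label the stock as needing EDTA. How fully it returns is uncertain, so compare it with the reference. Adding 0.5 mM calcium chloride should undo the rescue, whereas 0.5 mM magnesium chloride should not. Replace the stock if it repeatedly fails with valid controls, including at twofold EDTA, or if your work rules out chelators.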